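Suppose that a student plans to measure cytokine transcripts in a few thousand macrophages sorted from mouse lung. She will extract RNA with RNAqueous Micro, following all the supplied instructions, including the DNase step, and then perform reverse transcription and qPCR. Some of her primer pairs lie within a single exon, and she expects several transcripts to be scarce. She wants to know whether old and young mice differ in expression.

**1. What should she establish before making cDNA, and why?**

She should find out whether genomic DNA remains. Primers within one exon amplify DNA as well as cDNA, so leftover DNA could pass for a scarce transcript. Having used DNase does not settle the matter, since contamination can survive this kit's treatment, as it does in very small whole-embryo preparations. How the kits rank for sorted cells is unknown, so she should test her own material.

**2. How should she set up the test?**

She needs two qPCR assays, one for an ordinary mouse gene and one for a multicopy mouse repeat, such as B1. Both primer pairs must amplify genomic DNA, with similar efficiency. For each assay, she loads 2 ng of RNA that has not been reverse transcribed, a water control and a mouse genomic DNA control. The run counts only if the genomic control amplifies.

The repeat is the important addition. It offers many templates per genome, so it can reveal DNA when the gene assay looks blank.

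**3. What should she do with each possible result?**

If neither assay rises above water, she proceeds. If the only signal is a weak one from the repeat, she may digest further but need not.

If the gene amplifies or the repeat is strong, the first thing to try is a Heat&Run digest. To each 20 µL of RNA, she adds 1 µL of HL-dsDNase and 2 µL of 10× buffer. She incubates at 37 °C for 10 minutes and then at 58 °C for 5 minutes. No cleanup is required. She then repeats both assays.

If that result persists, she should try another kit, such as RNeasy Plus Micro with its gDNA Eliminator column, and apply the same test before comparing the age groups.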